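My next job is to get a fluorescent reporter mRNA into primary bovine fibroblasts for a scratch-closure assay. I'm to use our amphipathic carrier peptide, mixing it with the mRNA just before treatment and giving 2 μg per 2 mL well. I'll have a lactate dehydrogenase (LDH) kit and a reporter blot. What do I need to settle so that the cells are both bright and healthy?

Dose comes first, because fresh peptide particles can damage membranes while still giving expression. I'll measure 100 × (treated − untreated) ÷ (lysed − untreated) for LDH. If it reaches 20%, I'll first try 1 μg. With one peptide in a human cell line, particles refrigerated ready-mixed for a month cause very little leakage and still express, but that benefit isn't established for my system. Should I need more signal, I'll compare month-old 2 μg with both fresh doses on one plate. Unless two aged batches are nontoxic and beat fresh 1 μg, I'll use the lower dose once its LDH passes.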